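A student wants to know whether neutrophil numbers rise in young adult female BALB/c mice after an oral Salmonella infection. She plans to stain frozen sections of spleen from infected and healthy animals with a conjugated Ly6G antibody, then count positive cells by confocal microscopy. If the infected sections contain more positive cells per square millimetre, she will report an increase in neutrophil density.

Ly6G staining measures neutrophils only where they are the cells supplying the signal. In mouse distal colon, the epithelial cells express Ly6G themselves and stain strongly even in health, so counts there need an independent marker such as neutrophil elastase.

**Question 1. Does that source of signal affect this student's sections?**

It does not. Although the infection enters through the gut, the tissue on her slides is spleen, which contains no colonic epithelium. The cells responsible for the misleading signal are absent. Neutrophils express Ly6G, and it remains the standard marker for them in spleen and blood.

**Question 2. How should she prepare and score the slides?**

She cuts 10 µm frozen sections from both groups. Working at room temperature, she fixes them for 15 minutes in 4% paraformaldehyde and permeabilises them for 10 minutes in 0.3% Triton X-100/PBS. After blocking for 1 hour in 3% BSA/PBS, she applies the conjugated Ly6G antibody overnight at 4 °C. The next day she washes in PBS/0.1% Tween-20, stains with phalloidin for 30 minutes and mounts with DAPI.

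She images comparable fields at the same confocal settings, counts the nucleated Ly6G-positive cells and divides by the tissue area. Averaging the fields gives one value for each mouse.

**Question 3. Suppose healthy sections contain some positive cells and infected sections contain many more. What should she conclude?**

The positive cells in healthy spleen are its normal neutrophil population, found mainly in the red pulp. The higher count in infected animals means that there are more neutrophils per unit area, just as she proposed. She should go ahead with Ly6G as her only neutrophil marker and report the difference as an increase in splenic neutrophil density.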